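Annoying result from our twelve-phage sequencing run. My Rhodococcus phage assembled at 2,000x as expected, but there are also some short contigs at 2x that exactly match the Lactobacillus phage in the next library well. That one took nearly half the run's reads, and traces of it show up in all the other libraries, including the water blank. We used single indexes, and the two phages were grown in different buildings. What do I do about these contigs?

Drop them and carry on with your Rhodococcus genome. This is almost certainly index cross-talk, where a few reads are assigned to the wrong library. At 2x against 2,000x, the level is ordinary for a single-indexed run, and the most abundant library is the one you'd expect to see leaking everywhere, including into the blank. Index hopping, misread indexes or slight carryover during library prep could each contribute, but you don't need to know which, and there's no reason to resequence or repurify the phage.

I'd tidy up like this:

- Remove the contigs that match the Lactobacillus phage, keeping the raw reads and a note of what you discarded. Do the same for the other libraries.
- Map your reads back to the Rhodococcus contig and look for continuous coverage and a clean consensus. A block at roughly double depth may simply be a terminal repeat, which PhageTerm can help identify if the library wasn't made by tagmentation.
- If you want a cleaner assembly, subsample to about 100x with seqtk and reassemble. That takes the stray reads down to about 0.1x, so those contigs should vanish, and assemblers often behave better at that depth anyway.
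- If you're depositing the reads, filter out the pairs that map to the Lactobacillus genome first, using Bowtie2 or similar.

Let the owners of the other libraries know, particularly anyone with few reads or a phage related to the Lactobacillus one. In those samples, the stray reads could pass for real minor variants, and the blank gives a rough idea of the background to expect.

For the next run, ask for unique dual indexes, which let the demultiplexer discard nearly all hopped reads. Quantify the libraries by qPCR or Qubit and pool them in equimolar amounts so that one doesn't dominate, and clean up leftover adapters or index primers, since they promote hopping. Keep including the water blank, because it made this easy to diagnose.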